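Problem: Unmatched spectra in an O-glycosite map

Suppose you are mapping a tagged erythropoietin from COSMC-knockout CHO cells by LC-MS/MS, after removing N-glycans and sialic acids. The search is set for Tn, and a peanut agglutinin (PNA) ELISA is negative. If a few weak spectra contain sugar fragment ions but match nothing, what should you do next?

Rerun the search with Hex1HexNAc1 (core 1, 365.1322 Da) as well as HexNAc (Tn, 203.0794 Da) variable on serine and threonine. A closed search cannot match an omitted glycan. Require electron-transfer fragments that confine the disaccharide to one residue.

The precedent is secreted MUC1 from core 3-engineered, COSMC-knockout HEK293 cells, where MS detects minor species assigned as core 1 that apparently escape PNA ELISA. Labs differ in what they find, so run a control. Make your protein in CHO cells lacking C1GALT1, the core 1 synthase, then tag-purify, desialylate, digest and analyze both preparations identically. Localized signal above that control indicates residual core 1.

Is this certain to explain the spectra? No, because the effect is not established for erythropoietin or CHO cells, which makes core 1 only a candidate worth testing. You can rely on the wider search to make it eligible for a match, and on localization to show where it sits. Keep both masses in your settings. If you need protein without core 1, take the workable route of C1GALT1-knockout production with MS verification.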